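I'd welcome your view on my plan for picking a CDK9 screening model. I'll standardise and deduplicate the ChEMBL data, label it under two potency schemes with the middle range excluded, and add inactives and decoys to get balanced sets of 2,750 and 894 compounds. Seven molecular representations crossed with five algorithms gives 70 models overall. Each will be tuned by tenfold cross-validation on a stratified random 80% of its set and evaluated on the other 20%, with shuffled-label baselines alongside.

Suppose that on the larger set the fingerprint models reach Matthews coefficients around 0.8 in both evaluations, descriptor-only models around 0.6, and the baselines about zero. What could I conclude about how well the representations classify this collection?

Let's follow one molecule through. It is standardised, deduplicated, labelled and encoded, then assigned to training or testing. Its structure and label stay fixed, and if it is held out, it has no influence on tuning.

Could it and its neighbours have landed in a lucky split? We have 550 test compounds, giving a rough standard error of 0.03 on each Matthews coefficient. Luck would have to supply a gap of 0.2, and then reproduce it in tenfold cross-validation on the other 2,200 compounds. That is very unlikely, particularly when the pattern holds across several models.

Our molecule probably does have close analogues in training, and a decoy may be easy to recognise by its chemotype. Both can raise scores and favour fingerprints, and shuffled labels would not reveal either. That could matter considerably for new scaffolds, but those relationships are part of the collection we are asking about.

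We can therefore conclude that both kinds of representation carry real information about these labels, and that fingerprints classify this collection clearly better with the algorithms tested. On balanced classes with similar error rates, that means roughly 90% versus 80% accuracy. Small differences among fingerprint models remain unresolved, and these scores do not estimate prospective screening hit rates.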